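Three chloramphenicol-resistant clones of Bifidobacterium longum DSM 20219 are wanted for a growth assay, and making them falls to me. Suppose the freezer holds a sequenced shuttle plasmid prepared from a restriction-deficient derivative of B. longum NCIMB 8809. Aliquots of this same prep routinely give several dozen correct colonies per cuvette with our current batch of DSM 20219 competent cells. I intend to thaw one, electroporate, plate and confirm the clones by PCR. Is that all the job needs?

A colony count after electroporation is what remains once DNA has entered the cells, survived their defences and begun to replicate under selection. The strain that supplied the DNA can change that count considerably. For DSM 20219, plasmid from the NCIMB 8809 derivative yields fewer transformants than unmethylated E. coli plasmid, probably because its methylation does not suit the recipient. That matters when colonies are scarce, when a library needs many independent transformants, or when someone is choosing a donor for future work. For those jobs, lacking a derivative of DSM 20219 itself, I would start with unmethylated DNA.

Here, though, I already know what this prep does in these cells. It gives dozens of correct colonies, and I need three. Whatever lowers its efficiency is already included in that yield, and the growth assay does not depend on how many other cells took up DNA. A fresh prep would only give me more colonies to throw away.

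I will use the freezer aliquot, run a no-DNA control alongside it, and streak and confirm three clones.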